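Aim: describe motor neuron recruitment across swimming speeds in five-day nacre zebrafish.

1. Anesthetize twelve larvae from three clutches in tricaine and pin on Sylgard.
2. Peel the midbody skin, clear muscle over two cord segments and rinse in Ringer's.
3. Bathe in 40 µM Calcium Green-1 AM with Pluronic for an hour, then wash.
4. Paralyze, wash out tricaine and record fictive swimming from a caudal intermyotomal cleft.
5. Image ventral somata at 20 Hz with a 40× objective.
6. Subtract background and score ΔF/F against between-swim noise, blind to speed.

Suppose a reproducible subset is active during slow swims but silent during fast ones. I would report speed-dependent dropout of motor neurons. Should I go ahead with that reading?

Let's start with timing. Larval swimming runs at roughly 20 to 80 cycles per second, so imaging at 20 Hz cannot resolve individual cycles. However, calcium transients last several hundred milliseconds or longer, giving us multiple frames per bout, and the nerve recording supplies the speed. That is enough to compare slow bouts with fast ones.

Could saturation mimic silence? Calcium Green-1 is half occupied at roughly 200 nM calcium, so vigorous firing can approach its ceiling. But a saturated cell would be bright against a recovered baseline, and a few seconds between swims should allow that recovery. Paralysis largely removes movement artefacts, while residual tricaine would be expected to suppress swimming generally.

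Now we compare the cells we want with the cells we load. Each half segment holds roughly several dozen motor neurons and at least as many interneurons. The cord is only around 50 to 70 µm tall, with somata about 5 to 10 µm across, so these populations lie within a few cell widths and partly intermingle. An hour in AM ester loads cells without regard to where their axons go. Ventral position enriches for motor neurons but cannot identify them.

That matters because some ventral premotor interneurons are active during slow swimming and inhibited as speed rises, whereas motor neurons at this age are mostly added to the active pool. Even a small share of interneurons could therefore produce our subset in every larva. The caudal recording cannot settle this, because it pools axons from another segment.

I would hold off on reporting motor neuron dropout. The pattern is probably real, but I am fairly confident that mistaken cell identity is a serious risk. The one change is to identify motor neurons independently, for example by backfilling from muscle with a red dextran before dissection, and test for dropout in those cells. Until then, we can report speed-dependent dropout among unidentified ventral spinal neurons.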